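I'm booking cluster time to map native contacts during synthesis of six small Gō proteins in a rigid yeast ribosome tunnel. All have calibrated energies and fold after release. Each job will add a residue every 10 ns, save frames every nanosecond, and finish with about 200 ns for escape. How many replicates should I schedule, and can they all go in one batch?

Every job feeds a narrow channel far more briskly than you expect it to drain. That can cause congestion, and an error shared by all replicates won't average away. In tunnel simulations, adding residues too quickly can exaggerate native contacts, seemingly because the chain cannot diffuse away in time. I don't know the threshold for yeast geometry, but all six maps could show spuriously early structure.

Plan on 30 to 50 independent replicates per protein and rate, in two stages. Even proteins that fold after release need time between additions to move along the tunnel. First compare 10 with 100 ns, checking mean native contact fractions and their uncertainties at each length. Reserve time for 1,000 ns in case 10 ns comes out high. Then book each protein's production at the shortest interval that agrees with one ten times longer.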